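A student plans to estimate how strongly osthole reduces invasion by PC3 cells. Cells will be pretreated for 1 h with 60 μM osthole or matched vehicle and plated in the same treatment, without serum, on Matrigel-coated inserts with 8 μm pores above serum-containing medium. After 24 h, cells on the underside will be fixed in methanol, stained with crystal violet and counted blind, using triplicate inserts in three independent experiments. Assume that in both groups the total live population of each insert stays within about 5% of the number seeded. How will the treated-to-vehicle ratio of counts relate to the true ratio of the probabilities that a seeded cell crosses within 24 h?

Osthole at 60 μM could plausibly slow PC3 division or kill some cells, and an endpoint count cannot distinguish fewer cells crossing from fewer cells being available to cross. For this to explain a substantial fall in counts, however, the treated inserts would need to hold substantially fewer live cells than the vehicle inserts.

Here, both populations stay within about 5% of the number seeded. At the extremes, the treated-to-vehicle ratio of live cells would be 0.95/1.05, or about 0.90, and the reverse would give about 1.11. Differences in population size could therefore shift the count ratio by roughly 10% at most. A true crossing ratio of 0.50 would appear as about 0.45 to 0.55, before sampling error. Division after crossing should add little, since PC3 cells take roughly a day or more to double and spend much of the assay getting through the Matrigel. Killing or growth inhibition would matter only when interpreting a very small effect.

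The expected underside count is then approximately the number seeded, multiplied by the probability of crossing, multiplied by the fraction of crossed cells that are retained and counted. Seeding, coating, staining and counting are the same in both groups, so the first and last factors cancel in the ratio.

**The count ratio will therefore be a good estimate of the true ratio of crossing probabilities.** For example, a ratio of 0.40 means that treated cells are about 40% as likely to cross within 24 h, a reduction in invasion of about 60%. The student should average the triplicate inserts, calculate one ratio per experiment, and report the geometric mean of the three ratios with a confidence interval.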